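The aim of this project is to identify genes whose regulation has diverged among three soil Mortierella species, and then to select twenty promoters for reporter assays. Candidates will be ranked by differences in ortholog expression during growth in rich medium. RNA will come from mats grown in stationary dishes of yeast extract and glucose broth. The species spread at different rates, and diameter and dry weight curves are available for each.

Samples will qualify for the ranking according to the free amino acids remaining in their broth. Growth curves cannot establish this, because mass can increase after amino acids are exhausted. Species can also react differently to exhaustion, so late harvests could fill our shortlist with promoters that respond to starvation.

With broth batch and depth held constant, we will pilot each species across 10–80% surface coverage. Filtered, deproteinized broth will be analyzed for free amino acids and ammonium, and the fraction remaining will equal the spent concentration divided by the uninoculated concentration. Oomycetes can use half the amino acids by 20% coverage, but our organisms and medium need their own calibration, including a check of which nutrient runs out first.

Harvests will be scheduled to leave about half or more. Broth from every dish will be frozen and assayed, and only cultures retaining 40–70% will be sequenced. Because this window is untested, we will recheck leading candidates in younger mats. Promoter selection will begin once residual concentrations have been reported and found similar across species.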